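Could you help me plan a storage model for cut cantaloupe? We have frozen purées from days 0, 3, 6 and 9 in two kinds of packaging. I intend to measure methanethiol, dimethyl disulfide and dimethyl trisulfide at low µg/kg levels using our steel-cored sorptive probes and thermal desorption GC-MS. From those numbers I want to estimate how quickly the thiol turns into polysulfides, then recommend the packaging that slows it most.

Change the sampler before fitting any rates. Steel-cored probes, including carbon-containing ones, can miss methanethiol and may exaggerate polysulfides, which your model would read as conversion during storage. Oxidation on steel is a possible but unproven cause.

Use a thin-film SPME device with one glass-jacketed PDMS stir bar, combining surface area with capacity. Condition them under nitrogen at 230 °C for one hour, or three between uses. Hang both at a fixed depth above 3 g of purée plus internal standard in a sealed 20 mL vial. Extract unstirred for 150 minutes at 40 °C, then desorb them in one tube, splitless, ramping to 240 °C.

Results differ between laboratories, so test this in cantaloupe first. Add only methanethiol, near 10 µg/kg, and confirm that it appears without either polysulfide rising above its unspiked level.

Calibrate each compound in melon, since the thiol responds roughly 70 to 100 times more weakly, and verify values below 5 µg/kg with spikes. Then fit concentrations against storage time and compare the packages.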